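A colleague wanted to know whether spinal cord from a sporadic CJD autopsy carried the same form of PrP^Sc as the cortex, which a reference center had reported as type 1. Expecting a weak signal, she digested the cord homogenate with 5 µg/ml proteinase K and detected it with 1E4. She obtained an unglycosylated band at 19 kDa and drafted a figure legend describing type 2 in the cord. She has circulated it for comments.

Digest the cord more strongly and see which band remains beyond 25 µg/ml. In lightly digested brain, 1E4 can reveal a 19 kDa band from type 1 alone, or from protease-sensitive abnormal PrP. Her figure therefore establishes no difference between the tissues, and a sharper gel would not help.

She should run cord and cortex side by side at 0, 5, 10, 25, 50 and 100 µg/ml, giving equal aliquots one hour at 37 °C and probing twin membranes with 1E4 and 3F4. Both type standards and non-CJD cord belong in the series. Lanes become interpretable once the standards reach their proper 21 and 19 kDa positions and the negative clears, typically by 50 µg/ml. These checks matter because the effect is known from very few brains and may differ in cord.

Her claim is supported if 19 kDa survives there and 3F4 agrees. Replacement by 21 kDa indicates type 1, matching the cortex. Loss of signal leaves the type open. For now, the legend should give the size, antibody and digestion conditions, and say that no type has been determined.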